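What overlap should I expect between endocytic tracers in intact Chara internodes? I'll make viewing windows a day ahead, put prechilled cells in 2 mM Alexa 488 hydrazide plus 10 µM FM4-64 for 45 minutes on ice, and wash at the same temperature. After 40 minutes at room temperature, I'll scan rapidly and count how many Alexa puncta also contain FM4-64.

Best answer: Whenever two labels have to seep through something to reach an ongoing process, one may get there late and be scored as absent. The Chara wall probably causes just this. With a short warm pulse, around 40% of fluid-labelled endosomes can lack membrane dye, which is easily misread as sorting.

For that to happen, though, the cell must be making vesicles while the dyes are still on their way. Yours will spend that period on ice, where endocytosis stops and diffusion continues. Forty-five minutes of joint cold loading is the condition that works in Chara.

Expect roughly 90–95% of Alexa puncta to carry FM4-64, treating that as a guide because the evidence is limited. Keep your schedule unchanged and, for each cell, divide the double-labelled puncta by all Alexa-positive ones.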